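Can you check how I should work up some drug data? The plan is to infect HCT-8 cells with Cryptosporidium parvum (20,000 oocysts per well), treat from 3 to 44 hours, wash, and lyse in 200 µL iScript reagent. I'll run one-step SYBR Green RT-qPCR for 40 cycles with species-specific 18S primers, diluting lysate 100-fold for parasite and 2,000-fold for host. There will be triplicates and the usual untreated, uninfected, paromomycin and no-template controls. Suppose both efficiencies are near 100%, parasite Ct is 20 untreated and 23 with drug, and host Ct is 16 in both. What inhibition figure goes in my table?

At close to 100% efficiency, the product doubles each cycle, so each extra cycle needed to reach threshold means half as much starting RNA. Parasite 18S reports parasite burden, and host 18S corrects for the amount of monolayer recovered. The 100-fold and 2,000-fold dilutions differ between targets, but each is the same for treated and untreated wells, so they cancel in the ΔΔCt calculation.

For untreated wells, ΔCt is 20 − 16 = 4. With drug, it is 23 − 16 = 7. That gives a ΔΔCt of 3 and a relative parasite burden of 2⁻³ = 0.125, an eightfold reduction. Inhibition is (1 − 0.125) × 100, so the figure for your table is **87.5%**.

The unchanged host Ct shows that the drop is not explained by loss of the monolayer. Calculate ΔCt for each well, take the mean and spread on that scale, and then convert to percentages. Label the column as inhibition of parasite growth at 44 hours relative to untreated, measured by host-normalised 18S rRNA.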